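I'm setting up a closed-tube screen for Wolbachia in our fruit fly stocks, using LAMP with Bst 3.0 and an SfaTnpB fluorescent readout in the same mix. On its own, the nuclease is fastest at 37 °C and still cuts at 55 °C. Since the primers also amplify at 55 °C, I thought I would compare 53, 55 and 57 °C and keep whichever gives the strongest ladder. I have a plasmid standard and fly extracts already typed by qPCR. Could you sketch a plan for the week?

Move your search substantially lower, because all three settings are probably too warm. The 55 °C result is an upper bound, and it does not promise cleavage amid a running LAMP reaction. You can also afford to lose the ladder: repeated cutting by each activated nuclease makes even scant product detectable.

On Monday, put the full assay at 42, 44, 46, 48, 50, 52 and 54 °C with roughly 1,000 plasmid copies per reaction. Include water blanks throughout. Rank the settings by reporter fluorescence minus the matching blank. Keep a bright condition even if its gel lane is empty, since ranking by DNA yield favours temperatures where the readout fails.

On Tuesday, look for inhibition by the LAMP components. Supply nuclease, guide and reporter with a constant dose of heat-inactivated amplicon. Compare that baseline with added primers, added polymerase and the two together.

On Wednesday, titrate down anything that lowered the signal. Begin by cutting primers about threefold and reducing polymerase and the remaining LAMP reagents by about 30%. Maintain SfaTnpB, guide and reporter at 250, 750 and 250 nM respectively.

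On Thursday, revisit the cooler temperatures with the revised mix and replicate plasmid dilutions reaching a few copies per microlitre. Read them all at the same time point. Take the setting that dependably finds the weakest standard without positive blanks, using signal strength to separate equals. If your lowest or highest setting wins, test beyond it. I would anticipate about 48 °C for 40 minutes.

On Friday, run your qPCR-typed positive and negative flies, plus DNA from closely related non-target bacteria. This checks for the mispriming that lower temperatures may permit.

Treat my forecast as provisional. Experience with this enzyme pair covers few primer sets, and 42 and 44 °C are purely exploratory, so trust Thursday's dilution series if it disagrees with me.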